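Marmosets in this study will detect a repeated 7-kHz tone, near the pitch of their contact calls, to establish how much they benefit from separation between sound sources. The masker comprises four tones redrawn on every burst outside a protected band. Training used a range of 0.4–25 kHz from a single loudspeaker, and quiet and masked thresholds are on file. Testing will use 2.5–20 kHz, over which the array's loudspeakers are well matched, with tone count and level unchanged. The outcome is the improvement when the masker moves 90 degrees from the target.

Each animal's co-located threshold will be measured again with the 2.5–20 kHz masker, and release will be that value minus the separated threshold for the same range. Training thresholds cannot substitute, even after adding 10 log10(old width / new width), with widths in octaves excluding the protected band. That adjustment adds a few decibels. The actual rise may be around 20 dB, because a target that stands out among widely scattered tones can cease to do so among closer ones.

This estimate comes from sparse human evidence and may not transfer to marmosets. It will set provisional staircase starts and limits only. We will refine these using thresholds for four tones within a third of an octave of 7 kHz, with matching level and timing.

Both ranges will be interleaved on the training loudspeaker to measure the shift, alongside a condition equating tones per octave. All thresholds will be reported relative to quiet. Small release will be labeled floor-limited where the co-located threshold is already near quiet, and read as little spatial benefit where substantial masking remains.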